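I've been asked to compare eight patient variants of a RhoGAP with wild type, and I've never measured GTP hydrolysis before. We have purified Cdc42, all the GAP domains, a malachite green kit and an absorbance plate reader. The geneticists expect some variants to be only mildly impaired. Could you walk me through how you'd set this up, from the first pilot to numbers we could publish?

I'd measure multiple-turnover phosphate release across a GAP titration as a pilot, but use Cdc42 preloaded with GTP for the real comparison. Otherwise, slow nucleotide exchange limits the rate and hides mild defects.

- Load Cdc42 with a 20-fold excess of GTP and EDTA in excess over magnesium for 10 minutes at 25°C. Add 20 mM MgCl2, desalt cold and use promptly, because Cdc42 hydrolyses GTP by itself.
- Use HEPES pH 7.5, 100 mM NaCl and 5 mM MgCl2, with phosphate standards in the same buffer. Check every protein stock for phosphate.
- Start with 20 µM loaded Cdc42 and 0.1 to 100 nM wild-type GAP at 20°C. Quench samples in the acidic reagent over 10 minutes, keeping colour development time constant.
- Include Cdc42 alone, GAP alone, excess GAP to define complete hydrolysis, and ideally an arginine finger mutant.
- Run each variant at four concentrations in its linear range, with wild type on every plate.

Plot initial rate against GAP concentration, and report each slope relative to wild type with 95% confidence intervals from at least three independent days. Confirm mild defects with a second preparation, since concentration errors look identical to lost activity.

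If hand sampling is too slow, the MESG phosphate assay gives continuous curves at 360 nm on your reader.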